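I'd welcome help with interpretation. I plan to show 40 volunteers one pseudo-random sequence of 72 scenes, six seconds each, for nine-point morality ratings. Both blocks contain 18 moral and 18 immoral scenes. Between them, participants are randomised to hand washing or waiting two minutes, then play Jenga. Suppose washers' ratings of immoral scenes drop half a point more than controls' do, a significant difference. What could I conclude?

Let's follow a rating from the scene to the final difference. We start with a picture seen for six seconds. The two blocks may differ in severity, and people may tire or habituate, so either group's ratings could fall without any intervention. Could that produce our half point? Everyone sees the same sequence, so those shared changes subtract out when we compare groups. The fixed order limits how widely we can generalise, but it favours neither group.

Next, the person carrying that first impression either washes or waits. Washing brings movement, water, perhaps scent, and possibly a guess about our purpose, and all of these travel together into block two. Guessing would have to shift the washers' average by half a point, for example through a quarter of them moving two points. That seems a lot for an ordinary act followed by a distraction, though a debriefing question would help. Both groups then play Jenga, which might let some of the effect fade but gives us no obvious way to manufacture one.

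The judgement then becomes a number from one to nine. Reactions beyond the endpoints get left behind, so extreme scenes can hide movement. To create our difference, that compression would have to affect the groups unequally, which randomisation makes unlikely and the first-block ratings let us check. Finally, we average 18 immoral scenes per block and compare each person's change, leaving the moral scenes aside. Those can tell us whether the whole scale shifted.

We could conclude that washing, compared with waiting, lowered ratings of these immoral scenes by about half a point, with the uncertainty shown by the confidence interval. If low means immoral, judgements became harsher, and if the scale measures wrongness, they became more lenient. That causal reading stands, while symbolic cleansing remains one possible explanation for it.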